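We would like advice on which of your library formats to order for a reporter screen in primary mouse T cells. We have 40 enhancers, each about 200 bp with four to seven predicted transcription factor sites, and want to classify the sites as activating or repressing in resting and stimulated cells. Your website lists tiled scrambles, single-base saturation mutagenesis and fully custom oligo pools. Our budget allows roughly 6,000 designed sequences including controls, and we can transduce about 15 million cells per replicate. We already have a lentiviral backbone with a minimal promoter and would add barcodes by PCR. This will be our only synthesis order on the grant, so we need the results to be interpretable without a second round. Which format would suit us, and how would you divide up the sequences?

We recommend the fully custom pool, because it lets you test each site with several independent mutations, alone and in pairs. Saturation mutagenesis would need 24,000 sequences. Tiled scrambles are better when sites are unknown, but can hit two neighbours at once, so we would include them only as a safety net.

Assuming about 220 sites, we would order roughly 4,300 sequences:

- Use 200 for the wild types, each with five identifying tags, since every comparison depends on them.
- Use 660 for three different disruptions of each site, preserving length and checking for newly created motifs.
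- Use about 1,050 for all site pairs within each enhancer, in two versions, to reveal redundancy and masked repression.
- Use about 520 for enhancers with all sites mutated or only one left intact, also in two versions.
- Use 1,560 for 10 bp scrambles at 5 bp steps, to catch unpredicted sites.
- Use 300 for controls, mostly shuffled negatives, plus constitutive and stimulation-responsive positives.

We would leave the remaining capacity unused, because cells will limit you. At 30% transduction and 30 barcodes per sequence, 15 million cells gives only about 17 integrations per barcode in each condition. Run at least three biological replicates, sequence DNA and RNA from each, and sum counts across barcodes. If cells run short, keep the pairs and leave out the tiles, which is easy if they have their own amplification primers. Repeat the wild types in each subpool, and confirm that your oligo length allows for the primer sites.

Sequence the plasmid library to link barcodes to variants, and keep the two close together, because lentiviral recombination can uncouple them.

Before ordering, pilot a few wild-type enhancers. Efficient transduction usually requires activation, so establish your rest and restimulation schedule now. Also check that resting activity exceeds the minimal promoter's, since you cannot detect loss of activation at background.

Provisionally call a site activating or repressing when its independent mutations consistently lower or raise activity, respectively, in that condition. Then check the pairs, because a site that blocks a repressor also looks activating. If mutating A lowers activity, and mutating B does little or slightly lowers it alone but clearly restores it in the A mutant, classify B as repressing and A as countering it, though A may also activate. How common this is in T cells is uncertain. Without rescue, A remains a plausible activating site.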